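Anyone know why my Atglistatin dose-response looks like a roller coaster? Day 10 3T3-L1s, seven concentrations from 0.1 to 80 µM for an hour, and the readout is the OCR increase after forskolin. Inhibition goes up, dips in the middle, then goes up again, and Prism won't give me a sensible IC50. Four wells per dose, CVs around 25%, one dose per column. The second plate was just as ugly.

My best bet is noise plus plate position. With one dose per column, seeding or edge effects look like dose effects, and a 25% CV with four wells easily produces a dip. Check whether baseline OCR or cell counts show the same pattern, then repeat with these changes:

- Scatter doses and vehicle across interior wells, with six to eight replicates, excluding patchy differentiation beforehand.
- Express each forskolin response relative to that well's pre-inhibitor baseline.
- Use half-log steps from 0.03 to 30 µM with matched DMSO, since 80 µM risks precipitation and off-target effects.

In Prism, fix the uninhibited plateau at 100%. If the dip survives randomization, remake your dilutions. If OCR stays noisy, get your IC50 from glycerol release, which reports ATGL activity more directly.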